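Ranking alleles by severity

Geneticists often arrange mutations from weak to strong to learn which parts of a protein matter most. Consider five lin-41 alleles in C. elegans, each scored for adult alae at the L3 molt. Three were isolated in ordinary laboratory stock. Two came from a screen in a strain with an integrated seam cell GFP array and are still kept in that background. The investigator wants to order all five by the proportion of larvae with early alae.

Sorting the five percentages assumes that the array is a passive label. That assumption can fail badly. In another timing mutant, the lin-42 null, scm::gfp turns an almost universal alae phenotype into a rare one, and mlt-10::gfp also suppresses it heavily. A severe allele can thus look mild. The equally hypodermal elt-5::his-24::mCherry has little effect, so interference cannot be predicted from where a reporter is expressed. Repeated promoters may soak up a necessary factor, but this idea is untested.

These observations concern one allele and one phenotype. They do not show that lin-41 behaves likewise, and the investigator must find out directly.

The essential step is to cross the array out of the two screen strains and examine each allele with and without it. Inspecting the parental GFP strain is no substitute, since it never makes early alae. Normal seam cell numbers do not exclude suppression either.

All strains are then hatched onto ample food at low density, as starvation can modify timing phenotypes. Individuals are followed through their molts to validate a staging landmark, and extra eggs are plated to cover any larval arrest. Alae are viewed by DIC and classed as absent, partial or complete. This distinction matters because alleles of similar penetrance may differ greatly in completeness.

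For each marked and unmarked pair, Fisher's exact test is applied to the fraction with any alae and the fraction with complete alae. Some 20 animals per genotype disclose gross interference. Ranking requires more, since about 100 are needed to place a fraction near one half within ten percentage points.

The final order should rest on the unmarked strains. An interfering array can be replaced or kept solely for cell counts. Later claims of suppression or rescue should also be confirmed without it, with a promoter-only array as a control when multicopy rescue is weak.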